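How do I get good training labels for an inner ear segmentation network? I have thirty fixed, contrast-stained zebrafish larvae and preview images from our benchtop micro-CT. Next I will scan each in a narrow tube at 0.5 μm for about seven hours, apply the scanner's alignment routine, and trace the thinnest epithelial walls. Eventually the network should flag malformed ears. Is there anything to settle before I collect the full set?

**Best answer:** Wind a few layers of reflective Mylar around each tube first. Long exposures near the source deliver radiant heat that can smear or buckle those walls, and your network could learn that damage as anatomy. Alignment cannot restore their shape, whereas the film turns heat away with little X-ray loss. Support is only qualitative, so try one expendable larva shielded and then bare.

Embed the larvae in cocoa butter. Although crystalline, it gives an even background at half a micron, so begin your labels with plain intensity thresholds.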